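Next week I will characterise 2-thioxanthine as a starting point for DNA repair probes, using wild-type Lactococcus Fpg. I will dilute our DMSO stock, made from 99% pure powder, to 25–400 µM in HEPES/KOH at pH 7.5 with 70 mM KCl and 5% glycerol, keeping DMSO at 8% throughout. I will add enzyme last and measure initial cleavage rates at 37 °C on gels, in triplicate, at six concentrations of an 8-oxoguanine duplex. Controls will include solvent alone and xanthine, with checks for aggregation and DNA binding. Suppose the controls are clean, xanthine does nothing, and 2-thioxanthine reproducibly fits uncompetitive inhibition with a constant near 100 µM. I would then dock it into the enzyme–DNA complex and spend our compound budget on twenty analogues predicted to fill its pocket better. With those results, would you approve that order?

Those results would persuade me that something in your stock inhibits Fpg. Constant DMSO and a clean solvent control account for the solvent's direct effect, and your other checks make aggregation and DNA binding unlikely. The order, though, depends on the compound sitting reversibly in a pocket.

What does inactive xanthine tell you? It shows that the sulfur matters, which could reflect either a better fit or a chemical reaction. Thiopurines can oxidise to disulfides, storage in DMSO can encourage that, and your buffer contains no reducing agent. Fpg, meanwhile, grips DNA using a zinc finger held together by four cysteines. A reactive disulfide could attack those cysteines, release the zinc and disable the enzyme.

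The powder's purity offers little protection here. At 100 µM compound, a disulfide present at just 0.5% would be 500 nM. You haven't given the enzyme concentration, but if it is around 5 nM, that is a hundred reactive molecules for every Fpg. They could also have formed after the purity was measured. Every control you listed could still come out clean, and triplicates from one stock would agree.

The uncompetitive fit counts somewhat in your favour, since simply removing active enzyme would usually lower the maximum rate alone. But a reaction proceeding during the assay, at different speeds for free and DNA-bound enzyme, can give other patterns. Your 100 µM constant might then describe the stock's oxidation and the incubation time. Docking would produce poses regardless, and you could end up ranking twenty analogues by how readily they oxidise.

I can't tell you that this is happening, but it is plausible enough that I would not approve the order yet. Next week, compare your stock with freshly dissolved compound, each with and without about 1 mM DTT and with matched enzyme controls. Also preincubate enzyme and DNA with the inhibitor, then dilute a hundredfold into fresh substrate without reductant. If potency is unchanged by freshness or DTT, and activity returns promptly on dilution, I would support buying the analogues.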